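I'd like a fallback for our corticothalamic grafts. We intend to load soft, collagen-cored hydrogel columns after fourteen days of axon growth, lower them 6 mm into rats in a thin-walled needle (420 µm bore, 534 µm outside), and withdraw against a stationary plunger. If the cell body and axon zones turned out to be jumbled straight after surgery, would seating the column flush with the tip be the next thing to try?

In either position, your cargo faces an unguarded entrance and has no way to retreat. Soft surroundings push into any such entrance as it advances, and the load passes through the cargo to its backstop.

A flush graft would thus be pinched between brain and plunger from the outset. Seeing the zones merge again, you might abandon perfectly good columns as too fragile.

Tissue can enter your bore and compact the graft during descent, so try shutting it out. Heat-seal polyurethane tubing of 559 µm inner diameter, leave 0.5 mm of seal, and cut through that three times along the tube's axis. Adjust in gel until it withstands insertion but yields to a light pull. Sleeve the loaded needle with a sterile one, open the dura, lower fully and secure the needle. Pull the sleeve up to rupture it, then withdraw over the stationary plunger as planned.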